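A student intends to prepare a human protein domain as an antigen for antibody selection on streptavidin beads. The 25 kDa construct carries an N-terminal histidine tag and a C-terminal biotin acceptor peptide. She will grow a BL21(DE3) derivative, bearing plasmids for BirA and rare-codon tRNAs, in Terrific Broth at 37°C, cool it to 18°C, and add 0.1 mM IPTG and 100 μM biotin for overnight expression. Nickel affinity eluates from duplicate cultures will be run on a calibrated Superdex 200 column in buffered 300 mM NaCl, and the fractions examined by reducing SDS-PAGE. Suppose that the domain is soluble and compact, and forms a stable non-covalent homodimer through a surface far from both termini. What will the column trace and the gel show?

Let's follow the amounts. At a rough yield of 10–100 mg per litre, we have 0.4–4 µM of subunit against 100 µM biotin, so biotin won't run out. Each biotin adds only about 0.2 kDa, so even incomplete labelling won't split the peak.

Could the dimer separate on the column? We load perhaps tens to hundreds of micromolar protein and dilute it roughly five- to tenfold. Appreciable dissociation would need a dissociation constant around micromolar or weaker, which doesn't fit a stable dimer. The tags are far from the interface, and 300 mM NaCl is unlikely to disrupt it. Flexible tags may enlarge the apparent size a little.

We therefore expect both cultures to give one main, symmetrical peak at about 50 kDa or slightly above, between the 44 and 75 kDa standards if those are used, with little material at the void or monomer positions. On a 24 mL column, that is roughly 14–15 mL. Heating in SDS separates the non-covalent partners, so the gel will show one main band near 25 kDa, its intensity following the peak. Those are the fractions to pool.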